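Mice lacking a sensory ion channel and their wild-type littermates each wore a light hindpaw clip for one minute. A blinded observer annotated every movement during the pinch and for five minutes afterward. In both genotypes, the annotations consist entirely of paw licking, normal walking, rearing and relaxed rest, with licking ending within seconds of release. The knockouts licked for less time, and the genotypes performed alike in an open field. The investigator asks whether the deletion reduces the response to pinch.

Question 1. When would reduced licking be a poor guide to pain?

Answer. It is unreliable when an intensified response shifts into vigorous paw shaking, which probably takes away opportunities to lick. Animals in that state may also go on licking well after the clip has gone, when controls have already settled.

Question 2. Could that account for these data?

Answer. No. Every movement was annotated, and the record contains no shaking or escape behavior in either genotype. The time that knockouts did not spend licking went to ordinary activity, and all the mice stopped promptly on release. Licking time is therefore a suitable measure as it stands, and no rescoring is needed.

Question 3. How should the analysis proceed?

Answer. Add up each mouse's licking seconds during the clip period and plot the individual totals by genotype. Estimate the difference and its confidence interval with a standard two-group comparison, allowing for litter if several litters were used. Since locomotion is normal, a clear decrease supports the conclusion that the deletion reduces the pain response to this pinch.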